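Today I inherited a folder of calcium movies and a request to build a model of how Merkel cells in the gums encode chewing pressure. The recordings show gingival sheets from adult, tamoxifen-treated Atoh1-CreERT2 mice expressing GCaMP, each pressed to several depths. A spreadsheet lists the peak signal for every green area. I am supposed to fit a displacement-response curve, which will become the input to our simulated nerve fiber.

Before fitting anything, I need to know whose calcium this is. That driver has a good reputation in skin, but most of its label in the mouth can lie outside Merkel cells. Other epithelial cells respond to pressing too, sometimes more strongly, so I could get a beautiful curve for the wrong cell type. Motion correction would leave those real signals intact.

I'll request gingival whole mounts stained for GFP and keratin 8 (K8), then divide double-positive cells by all GFP-positive cells. The evidence against the driver is slim, and our cross could pass.

If it fails, I can rescue only responders individually matched to K8 staining. The rest of the spreadsheet describes labeled epithelium and stays out of my model. For replacement data, I'll ask for VGLUT3-Cre;GCaMP6f with the same staining check. I'll keep only clustered cells, because most scattered gingival cells labeled by that line lack K8.

Then I'll outline single bodies 9–12 µm across, subtract background, calculate (F − F0)/F0 against the resting fluorescence F0, and fit those peaks.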